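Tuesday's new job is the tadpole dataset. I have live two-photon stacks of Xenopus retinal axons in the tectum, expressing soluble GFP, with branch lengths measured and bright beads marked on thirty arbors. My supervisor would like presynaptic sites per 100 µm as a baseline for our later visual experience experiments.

The GFP is soluble, so those beads only show me local volume. Some may lack synapses, and I could be missing synapses between them. Fixed mouse tissue gives inconsistent corrections, and I can't assume any suits live tadpoles.

I'll check by correlated electron microscopy, finding the synaptic fraction of beads, p, and the optically detected fraction of presynaptic sites, s. Then I'll scale bead density by p/s. Meanwhile, my supervisor gets raw bead density and a sensitivity range with my guesses for both fractions spelled out, since the errors needn't balance.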